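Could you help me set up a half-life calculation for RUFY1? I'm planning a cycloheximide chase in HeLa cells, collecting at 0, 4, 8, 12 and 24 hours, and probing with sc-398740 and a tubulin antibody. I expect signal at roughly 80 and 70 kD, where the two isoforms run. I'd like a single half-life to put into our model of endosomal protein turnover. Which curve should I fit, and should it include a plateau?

The usual first move is to sum both bands and fit a decay with a plateau. Here that would build an antibody artifact into your model. The 70 kD band that sc-398740 gives in HeLa is non-specific and remains when RUFY1 is knocked down. If it holds steady during your chase, it will make decay look slower or masquerade as a stable pool of RUFY1. Fitting it separately won't give you the short isoform's half-life either.

Build the curve from the 80 kD band only, which is the long isoform. At each time, subtract local background, divide by α-tubulin, and divide again by the time-zero ratio to get the fraction remaining, F.

Start with F = exp(−kt), fitted to each replicate, and calculate the half-life as ln(2)/k. A plateau is justified only if the upper band itself levels off.

The short isoform's turnover is not measured by this experiment, so enter the value from the 80 kD fit in your model as the half-life of long-isoform RUFY1.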